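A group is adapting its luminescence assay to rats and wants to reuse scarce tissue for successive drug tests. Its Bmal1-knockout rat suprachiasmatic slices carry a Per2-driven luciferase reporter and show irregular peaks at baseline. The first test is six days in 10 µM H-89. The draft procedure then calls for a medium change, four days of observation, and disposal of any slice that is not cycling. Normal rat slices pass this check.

**1. Why might this procedure waste usable tissue?**

Bmal1-null mouse slices usually remain arrhythmic after the first change following prolonged H-89 or MDL-12,330A, then restart after another. This happens even though H-89 is reversible and normal slices recover immediately. Rat knockouts might also be discarded one change too early.

**2. How should the procedure read?**

Move each insert into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, seal the dish, and record at 36 °C for three to seven days. Repeat the transfer and record for at least another week before discarding anything. Accept repeated peaks resembling that slice's baseline, however irregular. Extra rinses on the first day are an untested substitute.

**3. How can the group check that this applies to rats?**

The evidence in mice is thin, and the best interval is unknown, so the group should tally recovery after each transfer. Normal and vehicle-treated slices should receive identical changes. Moving additional knockouts into fresh H-89 each time will show whether handling alone restarts them.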